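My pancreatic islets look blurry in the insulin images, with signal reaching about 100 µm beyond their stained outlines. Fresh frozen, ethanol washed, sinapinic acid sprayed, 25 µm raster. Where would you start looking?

I would start with the matrix spray. A 100 µm halo is four pixels wide, and the likeliest cause is insulin dissolving and spreading while the section is too wet, which happens readily in acidic matrix solvent. Try roughly halving the flow, moving the nozzle faster and allowing 30 seconds of drying between passes, adding passes to keep the same matrix load. The tissue should never glisten. If your sprayer is heated, raise the temperature a little, but watch the signal, since proteins need some moisture for extraction.

Next I would suspect thawing and washing. Condensation on a cold slide can move insulin before any matrix arrives, and it can also leach in aqueous ethanol, especially if acidified. Dry sections immediately after mounting, and bring stored slides to room temperature in a desiccator before exposing them to air. Keep washes to about 30 seconds each in fresh 70% and 95% or absolute ethanol, then dry quickly.

Before using more tissue, though, check the display. Insulin is so abundant that a saturated colour scale can turn a faint tail into a large halo. Turn off smoothing and plot raw intensity across an isolated islet. A displacement to one side suggests misregistration, and outlines from an adjacent section may simply differ. Look at the ablation marks as well, to confirm that the laser spot is no wider than about 25 µm.

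To separate the preparation causes, take three serial sections and give one your usual method, one the drier spray, and one the drier spray with a shortened wash. If they all have halos, suspect mounting or an earlier thaw of the block. Insulin immunostaining of a section fixed straight after cutting gives you a reference outline.

If spraying still spreads the signal, sublime the sinapinic acid and follow with a brief, controlled vapour rehydration. That usually gives sharper edges at some cost in sensitivity, which you can generally afford with insulin.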